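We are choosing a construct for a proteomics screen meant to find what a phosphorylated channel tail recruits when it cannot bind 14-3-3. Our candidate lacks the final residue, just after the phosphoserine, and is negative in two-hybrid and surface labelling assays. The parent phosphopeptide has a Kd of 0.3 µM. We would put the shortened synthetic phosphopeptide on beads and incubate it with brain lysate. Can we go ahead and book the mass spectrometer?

Measure the bait's affinity before booking, because it will probably still capture 14-3-3. Scaling the parent's Kd by roughly 3 to 25 predicts about 1 to 8 µM, tighter than some functional native tails. Your cellular negatives may partly reflect impaired phosphorylation, which a synthetic bait bypasses. Evidence for that range is limited, so titrate the labelled phosphopeptide with gamma or eta up to 100 µM, and check the mutant's phosphorylation separately on phosphate-affinity gels. If binding persists, choose another bait, or your supposedly independent hits may arrive attached to 14-3-3.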